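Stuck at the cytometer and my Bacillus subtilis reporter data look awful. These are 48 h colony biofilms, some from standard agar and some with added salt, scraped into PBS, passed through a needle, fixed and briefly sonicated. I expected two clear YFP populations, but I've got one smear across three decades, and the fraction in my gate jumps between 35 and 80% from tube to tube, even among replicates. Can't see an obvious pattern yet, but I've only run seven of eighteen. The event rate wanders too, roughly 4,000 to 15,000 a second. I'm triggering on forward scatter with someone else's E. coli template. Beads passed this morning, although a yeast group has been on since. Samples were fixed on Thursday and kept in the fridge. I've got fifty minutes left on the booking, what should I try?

My best bet is that you're triggering on a variable mix of debris, cells and clumps, possibly with a partial clog after the yeast. Pause the samples and spend fifteen minutes on this.

1. Check the fluidics (five minutes). Run cleaning solution, then water, prime and rerun the beads. Broad peaks or an unsteady rate against time suggest a blockage or bubble, so clean again. Steady beads point to settings or samples.
2. Check the trigger (four minutes). Compare filtered PBS with a sample, using log scales and triggering on side scatter, which usually detects bacteria better. Set the threshold so the blank gives few events without cutting into the cells. Don't trigger on YFP, or you'll lose the off population.
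3. Dilute one sample tenfold (three minutes). Run on low flow, aiming for 1,000 to 2,000 events a second. If the positive fraction falls, cells were probably passing through together, so dilute everything.
4. Look for clumps (three minutes). Plot YFP against scatter pulse width. If the brightest events are widest, you have chains or aggregates, where one bright cell makes the whole event positive. Gate on narrow events, vortex and strain the samples, and resonicate if the sonicator is close.

Now run two replicates that disagreed, plus a nonfluorescent strain if you have one. If they agree, run all eighteen at the new settings, alternating salt and standard samples. About 30,000 cell events each should take 25 minutes including changeovers. Save everything ungated, with area, height, width and time.

If they still disagree, keep the samples cold and dark and rebook, since fixed cells should last a few more days. Check them under a fluorescence microscope today, and sonicate until they're mostly single. Next time, a far-red DNA stain will help separate cells from matrix.

If clean single cells also show graded brightness, the smear may be real, as not every reporter is bimodal at 48 h.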